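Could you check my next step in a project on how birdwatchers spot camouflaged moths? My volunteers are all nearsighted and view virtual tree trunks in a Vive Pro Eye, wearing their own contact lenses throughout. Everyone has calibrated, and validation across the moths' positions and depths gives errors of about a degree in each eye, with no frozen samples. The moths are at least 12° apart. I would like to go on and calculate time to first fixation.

You can go ahead. Vision correction causes fitting trouble in this headset when glasses frames push the rubber flaps against the lenses and cover the infrared illuminators, or when lenses fog. That calls for folding the flaps down and warming the headset. Your volunteers wear contacts, so there are no frames to move the flaps, and your validation gives no sign of fog. Contact wearers generally track about as well as people who need no correction.

Draw a region around each moth, adding a margin based on the validation error at that location. With errors near a degree and moths 12° apart, you should have ample room to keep the regions separate. Apply one fixation definition to everyone, then subtract scene onset from the start of the first fixation inside the region. Keep trials in which the moth was never fixated as censored observations, since dropping them would make well-hidden moths seem easier to find. There is no reason to repeat sessions or widen the regions because your volunteers are nearsighted.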